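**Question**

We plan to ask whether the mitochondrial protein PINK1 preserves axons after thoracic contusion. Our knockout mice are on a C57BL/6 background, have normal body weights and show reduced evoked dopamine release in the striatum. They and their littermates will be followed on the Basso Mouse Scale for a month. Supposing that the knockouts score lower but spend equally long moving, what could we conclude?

**Model answer**

The manipulation reaches both the property under study and the machinery that reports it. Whenever that happens, impaired reporting can imitate a change in the property. For example, blocking a cell's protein disposal with MG132 should make an introduced protein accumulate, yet long, high-dose treatment can lower it because its messenger RNA falls, for unknown reasons.

Here stepping reports on axons, and dopamine helps to drive stepping. If release is also weak in the cord, the scores could exaggerate damage and wrongly credit PINK1 with preserving axons. We could conclude only that knockouts walk worse.

This is a suspicion borrowed from α-synuclein knockouts, which can fall about two points behind after contusion despite better axon sparing and normal activity, probably for want of dopamine drive. Equal movement time is therefore no reassurance.

On days 7 and 14, score both genotypes before and 15 minutes after the D1/D5 agonist SKF-81297, piloting 0.1 to 2 mg/kg intraperitoneally. Include randomised vehicle groups and recheck movement time. If the knockouts' circuits survive but lack drive, their stepping should improve briefly and selectively. Make any claim about axon preservation from histological counts.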